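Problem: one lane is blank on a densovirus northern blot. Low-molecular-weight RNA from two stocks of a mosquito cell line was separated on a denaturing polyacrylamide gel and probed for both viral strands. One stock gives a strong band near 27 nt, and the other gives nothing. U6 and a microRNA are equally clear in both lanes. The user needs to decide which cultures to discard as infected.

Most people load more RNA, lengthen the exposure and keep the stock if its lane stays blank. Greater sensitivity cannot reveal small RNAs that were never produced, and an infected stock may produce essentially none. The neighbouring lane validates the probes, and the host bands validate loading, but neither shows that these particular cells would respond to the virus.

To resolve this, hold the blank stock as undetermined and test both by RT-PCR. Start from unfractionated RNA, prime with random hexamers, and amplify two viral segments and a ribosomal protein gene, with positive and negative controls. Run untreated, DNase-digested and RNase-digested samples, with and without reverse transcriptase. Transcripts give enzyme-dependent products after DNase, while carried-over DNA still amplifies after RNase.

Require matching results from both segments. The 27-nt band could come from an integrated fragment, so include a target outside the probed region.

Treat a confirmed positive as infected regardless of the blot. How often infected cultures give blank lanes is unknown, so test every stock you mean to keep.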